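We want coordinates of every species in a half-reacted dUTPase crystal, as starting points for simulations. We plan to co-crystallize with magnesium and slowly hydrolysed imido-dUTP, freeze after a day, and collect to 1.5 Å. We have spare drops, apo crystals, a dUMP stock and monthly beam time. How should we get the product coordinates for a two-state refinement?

Resolution is the usual worry with overlapping ligands, but 1.5 Å is adequate for a restrained mixture. Think instead about the component whose shape you'll supply in advance. When one piece of a fit is held wrong, the adjustable pieces bend to compensate. In molecular energy models, fixing single-atom energies from the training average distorts the fitted interactions, even while ordinary test errors improve.

Your held piece is the product pose. In the one dUTPase where this is known, added dUMP relaxes, whereas product formed in place stays as inversion left it, with its new oxygen on the attack axis, even without ordered magnesium or leaving group. A soaked reference would leave that oxygen's density unexplained, and you might simulate a pentacovalent intermediate that your crystal doesn't contain.

Take the reference from the same co-crystals, aged until they finish reacting. Leave the spare drops without fresh analogue for about 3/k, where k is the observed hydrolysis rate constant, and freeze several ages. Require omit maps with a clear monophosphate and no β- or γ-phosphate. Build that pose from the density, then refine it at occupancy 1 − q against substrate at q, keeping both tetrahedral.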